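Materials that clump or dissolve poorly can give less response as their concentration rises. A folded protein examined by nuclear magnetic resonance, for example, may aggregate in a concentrated sample. The signals from its rigid core then broaden out of sight, and it appears to have no fold.

Similarly, packing extra nanoparticles of a poorly soluble amorphous drug into a long-lasting gel film can cut the mass released. The drug probably comes out of solution inside the gel, so scaling up from light loading overpredicts delivery.

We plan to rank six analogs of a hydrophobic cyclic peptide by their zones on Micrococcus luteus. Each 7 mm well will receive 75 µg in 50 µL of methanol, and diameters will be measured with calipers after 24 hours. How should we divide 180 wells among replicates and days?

All the replication is spent on one large dose of water-avoiding material. If that dose is past the peak, repetition only makes an underestimate precise. Like the overfilled film or the crowded protein, a potent analog could perform worst.

Such a peptide can give its widest zone near 5 µg and none at 50 µg. Nobody knows why, or how commonly, so find the range first. Spend 60 wells on duplicates of each analog at 0.05, 0.5, 5, 50 and 100 µg. Use the rest for twofold steps locating both ends of activity, and for replicates on separate days at a dose where the curves are still rising.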